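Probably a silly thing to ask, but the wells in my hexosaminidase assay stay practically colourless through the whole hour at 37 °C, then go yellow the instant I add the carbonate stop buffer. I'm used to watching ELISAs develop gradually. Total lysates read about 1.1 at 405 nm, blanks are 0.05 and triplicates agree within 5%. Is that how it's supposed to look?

Yes, that's exactly how it should look. The enzyme releases p-nitrophenol throughout the hour, but at the reaction pH of about 4.5 that product is protonated and practically colourless. Carbonate raises the pH to around 10, which both stops the enzyme and converts all the accumulated product to its yellow form at once. ELISA substrates give products that are already coloured under the reaction conditions, which is why you can watch those develop.

Your numbers are good too. Totals of 1.1 over a blank of 0.05 give you plenty of range while staying within a plate reader's linear response, and triplicates within 5% show consistent pipetting. There's nothing to change.

Since you can't judge progress by eye, go by the timer and add the stop buffer in the same order and at the same pace as the substrate. Pop any bubbles before reading, especially in the detergent lysates, then subtract the blank and calculate percent release as usual, allowing for any difference in the fractions of supernatant and lysate you sampled.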